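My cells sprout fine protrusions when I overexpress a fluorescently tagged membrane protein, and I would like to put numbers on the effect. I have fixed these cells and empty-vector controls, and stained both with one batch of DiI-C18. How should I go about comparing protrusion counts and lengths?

Use the protein's fluorescence for tracing, and prepare new controls carrying the same tag on a non-tubulating surface membrane protein. DiI may miss induced tubules or their tips, selectively lowering your overexpression values even with matched staining. Support for this is limited, so compare both channels in your own cells. Should you want one stain throughout, combine red tags with NBD-C6-sphingomyelin for better tip labeling. Also count and measure both groups in the tag channel while alive and again once fixed. If fixation reduces either number, take your measurements from living cells.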